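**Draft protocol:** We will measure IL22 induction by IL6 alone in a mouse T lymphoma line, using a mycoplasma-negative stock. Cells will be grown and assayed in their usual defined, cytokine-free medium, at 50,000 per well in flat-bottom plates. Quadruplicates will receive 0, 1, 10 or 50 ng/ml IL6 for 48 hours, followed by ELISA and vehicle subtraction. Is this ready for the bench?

**Comments:** Mycoplasma would be the first concern with a cell line, but the stock is negative. Stimulating cells in their growth medium also raises the possibility that a maintenance factor will magnify the response while leaving the blank low. IL7 can do this to IL6-induced IL22, making IL6 seem stronger than it is. It has to be present, though, or have primed the cells beforehand. This line receives no cytokines during growth and only IL6 during the assay, so the ordinary comparison answers the question. Proceed as drafted:

1. Seed 16 wells from one evenly mixed suspension.
2. Add the four IL6 levels in equal volumes.
3. Collect supernatants at 48 hours and read them against an IL22 standard curve.
4. Subtract the vehicle mean, and repeat with independent cultures.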